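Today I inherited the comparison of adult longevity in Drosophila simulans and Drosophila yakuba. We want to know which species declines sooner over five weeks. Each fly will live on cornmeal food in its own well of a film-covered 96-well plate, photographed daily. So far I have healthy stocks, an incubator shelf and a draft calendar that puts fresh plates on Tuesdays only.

A quick run on that calendar could label one species as faster ageing when it merely copes worse with wet walls. Moist food under film produces condensation, and the merging drops appear to kill flies accidentally. Having enough food for a week does not make a well safe for a week.

So I will replace plates on Mondays, Wednesdays and Fridays. I'll dispense about 170 µL per well, seal once it is cool and surface-dry, and aspirate each fly through a cross in the film to its matching position. If that is too much work, I'll run fewer plates. Roomier wells are unlikely to help and might harm old flies.

My reasoning comes from limited evidence in melanogaster males, with the cause unproven, so I need my own check. I'll log droplets and wet corpses. Before allowing weekly changes, I'll pilot both schedules beside vials for all five weeks, covering each stock and sex. The most sensitive group sets everyone's interval. If the species gap narrows with frequent changes, I should suspect the housing.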